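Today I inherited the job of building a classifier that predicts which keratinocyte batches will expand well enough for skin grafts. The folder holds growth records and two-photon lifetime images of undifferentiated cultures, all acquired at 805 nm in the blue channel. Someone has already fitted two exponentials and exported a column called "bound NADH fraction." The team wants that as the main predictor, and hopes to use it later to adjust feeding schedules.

I need to verify that column before training anything. Even undifferentiated keratinocytes are full of keratin, whose 1.5 ns blue fluorescence fits comfortably as bound NADH and survives mitochondrial masking. My classifier might learn keratin content.

Since interference takes off near 780 nm, I'll request fresh images at 720–750 nm. I'll also want a 725–810 nm series against fibroblasts, watching for lifetimes approaching 1.5 ns in keratinocytes alone. Keratin blots across batches, plus keratin 14 silencing against a non-targeting control, can flag what remains, but cannot correct the old column.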